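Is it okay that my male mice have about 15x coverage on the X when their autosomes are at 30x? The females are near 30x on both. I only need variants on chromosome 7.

Yes, that's exactly what you should see. Males have one X and two copies of each autosome, so their X gets half the coverage, while females have two of both.

Chromosome 7 is at about 30x in both sexes, which is plenty for ordinary germline SNP and small indel calling, so go ahead with standard diploid settings. Keep the reads aligned to the whole genome and restrict only the calling step to chromosome 7, since aligning to it alone forces reads from elsewhere onto it and creates false variants.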